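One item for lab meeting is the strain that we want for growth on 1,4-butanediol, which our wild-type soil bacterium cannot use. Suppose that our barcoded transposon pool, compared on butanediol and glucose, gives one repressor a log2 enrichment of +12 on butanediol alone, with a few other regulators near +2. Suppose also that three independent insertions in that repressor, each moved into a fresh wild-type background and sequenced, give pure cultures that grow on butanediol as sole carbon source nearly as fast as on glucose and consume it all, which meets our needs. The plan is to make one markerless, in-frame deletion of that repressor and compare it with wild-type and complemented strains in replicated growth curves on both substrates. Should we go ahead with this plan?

I want to know whether a clean deletion will reproduce what the insertions did. In a pool, a mutant can live on intermediates released by its neighbours, and a huge enrichment can mean little when almost everything else fails to grow. But these strains grow quickly in pure culture, so neither worry holds. Could they be eating a contaminant or carried-over carbon? They consume all the butanediol, which makes that a poor explanation. A hitchhiking mutation is also very unlikely after three independent insertions were moved into fresh backgrounds and sequenced.

The transposon deserves more thought, because it does more than break a gene. It carries a marker with a promoter, which can drive neighbouring genes, and it can also interrupt transcription downstream. All three insertions could share such an effect, and a markerless, in-frame deletion would remove it. I am not told their orientations, so I cannot exclude that. Still, three separate hits in a repressor are most simply explained by loss of repression. More to the point, the proposed deletion and complementation test exactly this, and studying the insertions first would hardly be cheaper. If the deletion failed, I would still have three strains that work.

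The deletion could remove a neighbouring promoter lying inside the coding region, but complementation should expose that by failing to restore the wild-type phenotype. The complementing copy might overproduce the repressor, yet the expected result is loss of butanediol growth anyway, and the glucose curves would reveal general sickness. Those curves will also show any cost of leaving the pathway permanently on.

Do the regulators near +2 deserve deleting too? Their enrichment is about a thousandfold smaller, and disrupting this one gene already meets our needs, so I see nothing to gain.

I am quite confident that the deletion will grow on butanediol and that restoring the repressor will suppress that growth. At lab meeting I will say yes, we should go ahead with the plan as written.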